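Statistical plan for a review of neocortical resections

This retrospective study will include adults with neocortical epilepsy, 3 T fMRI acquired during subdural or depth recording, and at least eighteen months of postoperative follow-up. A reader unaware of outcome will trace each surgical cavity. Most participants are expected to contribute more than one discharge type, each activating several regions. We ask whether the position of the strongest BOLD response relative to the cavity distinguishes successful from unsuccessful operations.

Rationale. A simple removed-or-spared comparison would mix two different situations. In confident maps, sparing every significant cluster predicts poor outcome, whereas sparing the strongest and removing a weaker one is often followed by a good outcome. Treating these alike makes some four in ten predictions of failure incorrect, so we will separate them throughout.

Map selection. Positive responses will be thresholded per discharge type at z > 3.1 and cluster P < 0.01. With z1 and z2 denoting the two strongest clusters' peaks, confidence is medium if 0.0813·z1 + 0.6135·(z1 − z2) > 1 and high if 0.025·z1 + 0.080·(z1 − z2) > 0.302. Maps below medium confidence, probably about half, will be excluded because failure prediction is unreliable without screening.

Classification. After coregistration, full concordance will mean that the cavity contains the strongest peak. Partial concordance will mean that the peak is outside but within 2 cm, with its cluster overlapping the cavity. Partial discordance will mean that the strongest cluster is spared and another is resected. Full discordance will mean that no cluster is resected.

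Primary test. Fisher's exact test will compare Engel I–II with III–IV between fully concordant and fully discordant maps only. We anticipate good outcomes for about half of the former. The partial categories, likely to hold around 40% of eligible maps, will each be reported as indeterminate.

Local check. Laboratories differ in their results, so we will tabulate full and partial discordance against outcome, counting every participant once and giving resection volume. Pooling will be considered only if both groups do consistently badly. For unexpected outcomes, we will try varying the threshold and inspecting the participant's other confident maps for an unresected focus.

Interpretation. Provided fully discordant cases are sufficiently numerous and seldom do well, we will report full discordance as a warning of poor outcome, reserving individual prediction until it is validated.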